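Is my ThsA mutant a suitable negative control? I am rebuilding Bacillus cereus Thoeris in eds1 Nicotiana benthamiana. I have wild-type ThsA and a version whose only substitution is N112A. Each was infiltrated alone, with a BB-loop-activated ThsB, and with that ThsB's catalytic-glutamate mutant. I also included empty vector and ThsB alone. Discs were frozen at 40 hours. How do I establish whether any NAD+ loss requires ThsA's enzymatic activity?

A hasty analysis would credit the signal with the whole drop from empty vector, although unstimulated ThsA lowers NAD+ a little by itself. Your design already covers that, and your mutant is the right control.

ThsA controls become doubtful when the substitution lies in the SLOG sensor pocket, as R371A does. That domain appears to restrain the enzyme, so damaging it can raise activity. Your only substitution is N112A, which disables the catalytic site and leaves the sensor intact. You can analyze the experiment in the usual way.

1. Extract all discs identically, keeping them cold. Read NAD+ against a standard curve, and check that the readings lie within its range.
2. Normalize to disc area or fresh weight. Express each value as a fraction of its matched empty-vector control, and treat separate plants as replicates.
3. Inspect the samples with ThsB alone. If the producer depletes NAD+ or kills tissue, repeat with less of it, holding the total Agrobacterium OD600 at 0.8 with empty vector.
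4. Confirm by immunoblot that N112A and wild type accumulate similarly, since an absent protein would also look inactive.
5. Compare wild type plus active ThsB with N112A plus active ThsB. Lower NAD+ with wild type shows that the loss requires ThsA catalysis, which answers your question.
6. Compare wild type plus active ThsB with wild type plus dead ThsB. This difference is the part that depends on signal production.
7. If infiltrated tissue remains, follow ion leakage from day three and score death on days five to six. A surviving patch is compatible with partial NAD+ loss.

Report both comparisons with their variation between plants, and label N112A as the catalytically inactive control. You need no additional mutants for this conclusion.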